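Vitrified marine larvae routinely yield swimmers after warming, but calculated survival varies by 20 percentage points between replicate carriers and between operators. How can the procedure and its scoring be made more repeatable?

Standardise blotting and warming first, since residual liquid and transfer delays are the likeliest causes. To check the scoring, have both operators count the same coded videos. Disagreement implicates scoring, while agreement points to handling or sampling noise.

1. Fix larval number, loading volume and blotting time, keeping larvae in one layer.
2. Time cryoprotectant exposure at a fixed temperature.
3. Transfer from nitrogen to warming solution within a second, using a fresh bath each time.
4. Score normally shaped, forward swimmers at 24 hours against the number loaded, recording losses separately. If yours are corals, also compare swimmer volumes with untreated controls, since vitrified larvae may crack into small, normal-looking swimmers that inflate counts.
5. Run at least five carriers per operator from one mixed batch.

With 25 larvae per carrier and 50% survival, chance alone gives a standard deviation of 10 points, so pool carriers to compare at least 200 larvae per operator.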